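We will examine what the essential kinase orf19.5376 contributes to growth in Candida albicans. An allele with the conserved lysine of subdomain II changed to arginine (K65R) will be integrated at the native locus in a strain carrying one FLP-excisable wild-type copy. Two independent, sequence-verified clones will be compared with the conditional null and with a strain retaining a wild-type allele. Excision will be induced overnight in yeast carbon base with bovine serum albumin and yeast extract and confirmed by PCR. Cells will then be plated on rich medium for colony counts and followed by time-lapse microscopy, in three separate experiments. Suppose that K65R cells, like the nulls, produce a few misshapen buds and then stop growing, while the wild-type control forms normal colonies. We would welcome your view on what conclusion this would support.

The subdomain II lysine positions the phosphates of ATP and pairs with a conserved glutamate in the small lobe of the kinase. Replacing it with arginine usually reduces catalysis severely, so the experiment asks whether the protein can support growth with its active site disabled.

The main alternative is that K65R prevents the protein from accumulating, making the strain simply another null. For this to explain the result, the substitution would have to remove most of the protein, since a modest reduction would be unlikely to reproduce complete arrest when one wild-type copy is sufficient. Such a loss is improbable. Arginine retains the positive charge, this substitution generally preserves the kinase fold, and the allele is sequence-verified and expressed from its native locus. A blot of a tagged version would document abundance directly, but instability is a much less likely explanation than lost catalysis.

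A second possibility is that excision or the induction medium causes the arrest. The control retaining a wild-type allele forms normal colonies after the same treatment, which argues against this, and agreement between two independent clones makes an incidental mutation unlikely. The few buds formed before arrest are also unsurprising, because wild-type protein made before excision takes time to decay or be diluted. They do not imply partial function of K65R, since the nulls behave in the same way.

The result would therefore support the conclusion that the kinase activity of orf19.5376 is required for its essential function, including sustained proliferation and normal bud formation under these conditions. A catalytically impaired protein cannot substitute for the wild type. This does not exclude additional non-catalytic roles, identify the substrates, or establish whether the misshapen buds are a direct or downstream consequence of losing phosphorylation.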